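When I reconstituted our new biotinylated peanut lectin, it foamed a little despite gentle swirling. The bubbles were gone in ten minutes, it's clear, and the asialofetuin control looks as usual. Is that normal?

Yes, that's normal. Protein solutions foam easily, and a freeze-dried cake releases trapped air as it dissolves, so a few bubbles can appear however gently you swirl. Damage from foaming generally takes vigorous or prolonged agitation, and tends to show up as cloudiness, particles or lost activity. Your solution is clear and the asialofetuin control shows that both the binding and the biotin detection are working, so go ahead and use it at your usual dilution.

Give the vial a brief spin to collect any liquid from the cap, and store it as the datasheet recommends. If you're freezing it, make small aliquots so that you can avoid repeated thawing.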